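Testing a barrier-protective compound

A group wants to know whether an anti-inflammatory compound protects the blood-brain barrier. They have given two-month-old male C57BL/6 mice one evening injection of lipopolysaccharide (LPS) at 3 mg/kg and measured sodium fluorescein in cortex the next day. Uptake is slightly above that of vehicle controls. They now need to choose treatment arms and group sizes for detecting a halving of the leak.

Protection can be measured only when there is a dependable leak to prevent, so fix the challenge before calculating group sizes. A larger injection is a poor remedy, because at around 5 mg/kg leak tends to arrive together with deaths. The drug comparison would then be biased by which animals survived.

Instead, give 2 mg/kg intraperitoneally on two consecutive days, one hour after lights-off on a 12-hour light/dark cycle. Work under red light and use the first day's weights for both doses. Expect steadier leak with very few deaths.

Inject fluorescein 24 hours after the second dose. After 45 minutes, anesthetize, collect serum and perfuse. Calculate uptake as fluorescein per gram of cortex divided by fluorescein per microliter of serum.

The evidence is limited and laboratories report mixed results, so first confirm survival and separation from controls in a few mice. Use half that separation, with a cautious estimate of variability, in the power calculation. Then run four arms: LPS or vehicle, each with and without the compound.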